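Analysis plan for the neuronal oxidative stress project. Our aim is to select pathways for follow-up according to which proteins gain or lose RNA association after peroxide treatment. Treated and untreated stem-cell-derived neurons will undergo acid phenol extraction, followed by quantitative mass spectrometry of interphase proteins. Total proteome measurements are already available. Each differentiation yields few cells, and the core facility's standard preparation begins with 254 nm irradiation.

Crosslink both groups with 0.1% formaldehyde for 10 minutes at room temperature, then quench with 125 mM glycine for 5 minutes. UV recovers much less protein, so scarce samples would leave missing values that weaken the pathway ranking. Mild fixation raises recovery while preserving RNase dependence and excluding abundant non-binders. Because supporting evidence comes from another cell type, first compare both crosslinkers in neurons, checking for RNase-dependent hnRNP C and absent actin and histone H3. Interpret changes as RNA association, and reserve UV for confirming direct binding by leading candidates.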